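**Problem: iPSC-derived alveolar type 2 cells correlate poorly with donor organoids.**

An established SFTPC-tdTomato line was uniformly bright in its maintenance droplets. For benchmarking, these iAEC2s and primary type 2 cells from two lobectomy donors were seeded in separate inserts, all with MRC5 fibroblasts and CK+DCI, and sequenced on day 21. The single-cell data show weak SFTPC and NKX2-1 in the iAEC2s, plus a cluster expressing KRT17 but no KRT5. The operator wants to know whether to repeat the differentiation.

**Likely cause:** The fibroblasts that sustain primary cells can produce this transitional profile in iAEC2s within seven days. Prolonged culture adds to the drift.

**Remedy:** Before differentiating again, repeat the benchmark with feeder-free iAEC2s from maintenance stock, matching confluence instead of culture length.

1. Three weeks ahead of capture, combine 5,000 sorted primary cells and 50,000 MRC5 per 24-well insert in 100 µL of 1:1 Matrigel and medium. Do not passage.
2. One week ahead, plate iAEC2s **without fibroblasts**, both in droplets at 400 cells/µL and in inserts at 10,000 each.
3. Replace CK+DCI on alternate days, using 500 µL under inserts.
4. Harvest everything together, adding uncultured type 2 cells from the donors' cryopreserved tissue.
5. Collect live cells, using EPCAM to exclude feeders. Do not gate on tdTomato, which would conceal drift.

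**Verification:** Expect feeder-free cultures to stay above roughly 95% reporter-positive. The effect has not been established across lines, so confirm it by measuring SFTPC and KRT17 after a week with and without your fibroblasts. Disclose the unequal feeders and durations when reporting.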